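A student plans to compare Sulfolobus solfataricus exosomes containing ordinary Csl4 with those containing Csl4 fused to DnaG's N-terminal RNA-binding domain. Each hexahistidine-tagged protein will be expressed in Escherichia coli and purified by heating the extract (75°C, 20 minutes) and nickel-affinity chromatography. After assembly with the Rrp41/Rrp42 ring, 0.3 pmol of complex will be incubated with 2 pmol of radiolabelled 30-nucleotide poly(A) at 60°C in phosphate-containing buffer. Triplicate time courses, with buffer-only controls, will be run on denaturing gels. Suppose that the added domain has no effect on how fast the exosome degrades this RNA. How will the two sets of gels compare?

The Rrp41/Rrp42 ring uses phosphate to remove nucleotides from the RNA's 3′ end, releasing nucleoside diphosphates. Both reactions contain the same amount of this ring and roughly a sevenfold excess of substrate, so the time courses will reflect the rate of degradation.

Could E. coli ribonucleases in the fusion preparation make it look faster? They would have to survive 20 minutes at 75°C, accompany the protein through nickel chromatography, and attack poly(A) at 60°C fast enough to rival the exosome. They would also have to be more abundant in that preparation than in the identically purified Csl4. Heating denatures most host proteins, the column removes most survivors, and the assay temperature favours the thermophilic enzyme, so a meaningful contribution is unlikely.

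The two sets of gels should therefore look the same within replicate variation. The 30-nucleotide band will fade at the same rate, with similar short products accumulating over the same times, while the RNA in the buffer-only lanes remains essentially intact.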